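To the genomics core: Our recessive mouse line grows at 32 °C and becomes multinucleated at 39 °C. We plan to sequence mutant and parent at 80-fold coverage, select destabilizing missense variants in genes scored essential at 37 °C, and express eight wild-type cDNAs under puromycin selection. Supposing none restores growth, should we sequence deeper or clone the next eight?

Both options draw on a list whose entry requirements describe the typical answer. Real cases lacking a required property never reach such a list, however far down you go. A spacecraft dust analyser offers a parallel: when its recording omits the sodium line used to recognise salty ice grains, phosphate-rich grains probably drop out of that class, while others remain identifiable by different peaks.

Your requirements describe an essential protein that heat inactivates. If heat instead creates the need for a protein, you could exhaust the list and wrongly decide that the cause lies outside the exome.

Complete loss of a gene can cause temperature sensitivity. Mouse cells lacking the formin DIAPH3 can divide at 32 °C and 37 °C yet become multinucleated at 39 °C. So reopen the variant file first. Keep homozygous or hemizygous changes absent from the parent, including nonsense, frameshift and canonical splice variants, with no penalty for dispensability at 37 °C. Stain DNA, tubulin and actin after a day at each temperature, and choose the next eight by their involvement in the stage that fails.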